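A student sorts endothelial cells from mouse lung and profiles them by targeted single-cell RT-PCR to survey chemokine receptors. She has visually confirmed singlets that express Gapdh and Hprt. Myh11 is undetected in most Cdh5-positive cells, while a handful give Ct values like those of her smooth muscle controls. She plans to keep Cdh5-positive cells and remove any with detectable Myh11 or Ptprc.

Question 1. Under what circumstances would her rule discard the cells she wants?

It would do so if nearly all true endothelial cells carried a trace of Myh11, because a yes-or-no call treats that trace like full expression. Limited evidence suggests this can happen in fresh aortic isolates, where smooth muscle dominates the tissue. One would then judge Myh11 against muscle levels and confirm identity with other genes from both lineages.

Question 2. Do those circumstances apply to her cells?

They do not. Most of her candidates have no Myh11 signal, and the controls show that the assay works. There is no widespread background to allow for. The few positive cells reach muscle strength, which points to contaminants or doublets missed under the microscope.

Question 3. How should she proceed?

She should apply her rule as planned, excluding every cell with detectable Myh11 or Ptprc. She should record how many cells each marker removes, expecting most to remain, and then analyse the chemokine receptors. Nothing in her data calls for a looser filter.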